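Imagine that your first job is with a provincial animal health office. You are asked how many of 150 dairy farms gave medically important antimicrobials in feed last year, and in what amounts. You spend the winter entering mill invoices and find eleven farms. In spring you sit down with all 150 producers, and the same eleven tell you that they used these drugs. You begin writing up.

Now think about a twelfth farm. Its calves got pneumonia in November, and the veterinarian sold the owner a premix from the truck. The mill knew nothing about it. By spring, the owner remembers sick calves, if anything, and honestly answers no to your question about medicated feed. Your two sources agree on this farm, and both are wrong.

You could lose half your users that way. That figure rests on little evidence, so measure the gap locally instead of doubling your answer.

Go to every practice serving those farms and obtain its prescriptions and sales, including the handwritten ones. Follow each prescription to a mill delivery, a veterinary sale or no purchase, and check deliveries back against prescriptions. Ask producers specifically about outbreaks. Count every farm with a purchase or reported use, keeping unfilled prescriptions apart. For amounts, multiply feed kilograms by mg/kg, divide by 1000 to get grams, and express that per cow-year.

Your overall total, mostly ionophores, may barely move. Your medically important figures may move a lot. Without those records, you can only claim at least eleven.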